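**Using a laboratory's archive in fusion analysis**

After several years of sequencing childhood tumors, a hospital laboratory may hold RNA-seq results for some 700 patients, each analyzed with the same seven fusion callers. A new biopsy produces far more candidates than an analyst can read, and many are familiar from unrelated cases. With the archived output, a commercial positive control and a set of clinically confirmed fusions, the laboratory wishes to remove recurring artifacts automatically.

The decisive choice is what counts as an occurrence. Callers can differ more than tenfold in output, so a table that accepts any report mostly describes the noisiest one. Its errors can make a true driver appear common enough to delete, however well supported it is in the new biopsy. Agreement must therefore be assessed before frequency, in the archive as well as in new cases.

1. **Preserve the source.** Standardize gene names and match partners regardless of order. Keep the orientation, breakpoints and read counts from every caller.

2. **Vote within samples.** Require k callers, beginning with three for a panel of seven, or two for a panel of three. Tune against confirmed fusions. Avoid unanimity, because individual callers miss real events.

3. **Count patients.** Consensus frequency equals the patients with at least k supporting callers in one sample, divided by all patients analyzed. Compute a separate frequency for each caller.

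4. **Remove common pairs.** Begin with a consensus cutoff of 10%, making sure it lies well above the prevalence of the leading driver. If one caller alone finds a pair frequently, discount its vote and review the remaining support. Examine the callers behind every high value, since errors can be shared.

5. **Apply evidence filters.** Discard probable read-throughs joining same-strand genes less than 200 kb apart. Require at least one caller to find four supporting reads.

6. **Rescue known drivers.** Recognized pathogenic pairs are exempt from these filters if two callers concur. List single-caller findings for review, even at one read.

Intergenic breaks and internal tandem duplications need their own review, as too few callers detect them for voting to work.

Evidence for voting and rescue is limited, and the two frequency measures are inferred remedies. Validate with control dilutions and confirmed cases, withholding each patient from the table. Repeat without rescue, logging where each true fusion is lost, to learn how a novel driver would fare.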